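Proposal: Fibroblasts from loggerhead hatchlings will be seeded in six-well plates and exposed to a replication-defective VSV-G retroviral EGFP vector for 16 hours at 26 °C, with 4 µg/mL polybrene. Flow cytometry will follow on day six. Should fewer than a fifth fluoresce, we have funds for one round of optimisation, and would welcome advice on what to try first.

Review: One setting here comes from the cells' husbandry, with no reference to the tool acting on them. When the surroundings hold a process back, supplying more of its ingredients is an expensive way to gain ground. In this case a vector of mammalian origin must work eleven degrees below its accustomed temperature. Delivery suffers, probably through sluggish viral enzymes, and you could spend your one round blaming a sound stock.

Address temperature before concentrating the vector or raising polybrene, preferably from the outset. These cells need not be infected at the temperature at which they grow. Keep the batch and dose unchanged, run the 16 hours at 37 °C, which they withstand, and then return them to 26 °C in fresh medium. Delivery may reach about a third, although the improvement is more certain than the figure.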